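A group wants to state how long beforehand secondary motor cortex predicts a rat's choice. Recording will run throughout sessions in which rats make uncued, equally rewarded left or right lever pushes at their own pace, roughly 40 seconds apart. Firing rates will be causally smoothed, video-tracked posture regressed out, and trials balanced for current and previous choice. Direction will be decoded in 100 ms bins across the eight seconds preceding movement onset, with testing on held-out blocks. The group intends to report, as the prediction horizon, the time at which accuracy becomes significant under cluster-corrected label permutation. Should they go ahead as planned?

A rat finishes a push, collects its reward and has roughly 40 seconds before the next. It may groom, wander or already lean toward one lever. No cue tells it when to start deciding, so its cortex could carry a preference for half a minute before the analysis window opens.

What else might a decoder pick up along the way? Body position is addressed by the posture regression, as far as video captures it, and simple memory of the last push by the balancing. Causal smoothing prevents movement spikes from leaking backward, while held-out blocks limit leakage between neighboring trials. But what about the moments the decoder never sees? During the wait, activity might drift into a leftward pattern, linger and drift out again with no push. That could happen several times before some unrelated impulse makes the rat act on whichever pattern is present. Cutting epochs backward from movement keeps that last visit and discards most of the others. Since slow activity resembles its own recent past, left and right epochs will remain distinguishable for a while before the push, even though nothing had been decided.

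The result would be a rising curve whose length reflects how long the patterns persist. It would survive held-out testing and label permutation, because the difference between the selected epochs is real. An early decision remains possible, but the planned analysis risks reporting one where none exists.

The group should record as planned but estimate the horizon looking forward. They should take past-only windows on a regular clock throughout each wait and forecast left, right or nothing over several horizons, at natural class frequencies. They can claim choice prediction only where activity improves held-out forecasts of direction, scored separately from timing.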